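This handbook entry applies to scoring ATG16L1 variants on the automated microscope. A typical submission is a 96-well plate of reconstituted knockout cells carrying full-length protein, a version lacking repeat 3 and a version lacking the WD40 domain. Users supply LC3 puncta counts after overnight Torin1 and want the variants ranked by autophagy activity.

1. Expect the single-repeat deletion to rank lowest. Breaking the propeller essentially abolishes LC3 lipidation and can block FIP200 binding at a site that is still present. Complete domain removal is milder.
2. Plate stable lines with matched expression beside knockout and parental cells. Excess ATG16L1 can inhibit autophagy, so the full-length rescue must resemble the parent.
3. Fix wells after 0, 1, 3, 6, 12 and 24 hours of Torin1. Cells lacking the domain can lag by hours yet look competent overnight.
4. At each time, subtract puncta per cell without bafilomycin from puncta with it. Confirm by LC3-II blot, because puncta can also be aggregates.
5. Measure resting turnover, which stimulation can conceal. Label with azidohomoalanine for 18 hours, chase for two, and read 12 hours later. Compare untreated lines directly, taking greater retention to mean less degradation.
6. Verify the ranking in your own cells before reporting it. These expectations rest on limited HeLa evidence, and laboratories disagree about whether complete domain removal impairs canonical autophagy.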